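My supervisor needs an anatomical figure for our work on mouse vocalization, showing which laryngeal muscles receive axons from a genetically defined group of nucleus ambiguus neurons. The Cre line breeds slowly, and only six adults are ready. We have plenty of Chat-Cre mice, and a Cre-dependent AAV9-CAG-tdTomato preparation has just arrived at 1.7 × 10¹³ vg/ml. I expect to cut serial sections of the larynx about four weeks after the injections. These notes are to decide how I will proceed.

With so few mice, my instinct is to give each plenty of virus. However, the nucleus lies in the ventrolateral medulla, where AAV can bring on sudden illness after two or three uneventful weeks. That would be shortly before I need the tissue. The reported remedy, which still labels axons as far away as the cardiac ganglia, is a tenfold dilution delivered in small volumes.

I will borrow that approach and make 10 µl of working solution from 1 µl of vector and 9 µl of ice-cold sterile PBS. At 1.7 × 10¹² vg/ml, a 50 nl injection holds 8.5 × 10⁷ vg, since the genome count is vg/ml × nl × 10⁻⁶. Three such injections on one side total about 2.6 × 10⁸ vg. I will space them some 300 µm apart down the length of the nucleus, centered on the laryngeal motor neurons, and leave the tip in place for five minutes at each.

The Chat-Cre mice go first. The toxicity is known only from practical observation, this lot is untested, and success in the heart does not guarantee success in the larynx. A month spent checking is cheaper than breeding replacements. I will define humane endpoints before surgery and examine body weight, breathing and activity daily, especially once the second week begins. Should any animal fail late, I will repeat with a smaller dose.

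At four weeks I will perfuse, stain for tdTomato alongside PGP9.5 for nerve fibers, and dampen muscle autofluorescence with 0.1% Sudan Black. Dim endings call for improved detection first. In the medulla, I expect reporter in ChAT-positive ambiguus neurons, with an unlabeled dorsal motor nucleus of the vagus and nothing in a Cre-negative control.

Once the pilot mice finish healthy and labeled, I can inject the six. The pilot sections will also serve as positive controls for any muscle that appears empty.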